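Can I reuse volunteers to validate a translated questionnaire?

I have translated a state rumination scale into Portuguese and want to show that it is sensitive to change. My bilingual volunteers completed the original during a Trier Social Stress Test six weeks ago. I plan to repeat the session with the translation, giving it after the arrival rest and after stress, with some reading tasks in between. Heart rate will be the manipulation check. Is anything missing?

A good translation could look insensitive this way. Second exposures can yield hardly any reliable rumination increases over arrival rest, even with racing hearts and worsening mood. Roughly a third of strong ruminators may score reliably lower, possibly having settled before the stressor.

Preferably, recruit fresh volunteers. Either way, also administer the scale immediately before stress, and compare the final score with both earlier ratings, separately by visit, before calling the response absent or reversed. This pattern comes from one laboratory, so pilot a repeat session with the original scale too.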